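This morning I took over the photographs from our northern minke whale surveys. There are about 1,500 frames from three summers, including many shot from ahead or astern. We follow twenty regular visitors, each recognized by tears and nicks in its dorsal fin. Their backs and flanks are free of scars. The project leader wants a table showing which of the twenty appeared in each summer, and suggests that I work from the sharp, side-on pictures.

Before setting aside so many frames, I should ask whether they hold anything that the side-on ones lack. They would if I were matching plain-finned whales by healed cookiecutter bites, since those depressions can be easier to see from an oblique position. A strict angle rule could then hide resightings.

Our twenty have no body scars, though, and each is known by the edge of its fin. A view from ahead or astern just squeezes that edge and makes different nicks look similar. The suggested screen suits the marks I actually have.

I will sort the bursts by surfacing and animal, then assess focus, contrast, angle, and fin visibility as one combined grade. Pictures that are soft, strongly angled, or missing part of the fin will drop out. From the remainder I will take the best close view of each whale per encounter and compare it with the reference images. Once a second examiner agrees on a match, I will enter that whale as seen in that summer.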